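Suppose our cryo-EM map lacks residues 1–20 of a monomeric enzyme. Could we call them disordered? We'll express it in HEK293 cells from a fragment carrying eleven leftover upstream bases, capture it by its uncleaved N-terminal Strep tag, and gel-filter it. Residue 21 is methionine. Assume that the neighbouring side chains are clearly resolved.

Best answer: Poor resolution is the usual objection, but your clear neighbouring side chains dispose of it.

Leftover bases ahead of an early internal methionine do resemble a known trap. Such remnants can yield mostly shortened protein, probably through a later translation start, and absent residues then get described as mobile. For that to mislead you, the short form has to reach the sample, as it can when an untagged subunit is collected through its partner.

Your resin selects the N-terminus itself. A chain starting at residue 21 has no tag, and a monomer has no tagged partner to carry it along. So yes, describe the segment as unresolved and probably disordered in this tagged construct. Purify as planned and begin the model at the first residue with clear density.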